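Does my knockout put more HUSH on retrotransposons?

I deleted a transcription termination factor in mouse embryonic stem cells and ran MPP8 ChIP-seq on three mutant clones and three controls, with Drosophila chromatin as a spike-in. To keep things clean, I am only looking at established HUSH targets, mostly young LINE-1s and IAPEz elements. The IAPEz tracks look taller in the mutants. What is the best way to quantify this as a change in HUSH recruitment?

Best answer: You need TASOR ChIP-seq in both genotypes before you can call this recruitment. TASOR defines HUSH, whereas MPP8 also binds chromatin independently, notably at LTR elements occupied by TRIM28. IAPEz elements can carry both complexes, so MPP8 can climb there while HUSH leaves. Your target list cannot separate the two, and your spike-in and clones only establish that MPP8 changed.

1. Profile TASOR alongside MPP8 in controls and mutants. Tag the endogenous gene if you can, because TASOR antibodies are troublesome. Obtain a TRIM28 profile too.
2. Label control peaks as TASOR plus MPP8 or MPP8 only. Don't substitute H3K9me3 for TASOR. In these cells, expect over half of TASOR peaks to lack the mark and many MPP8-only peaks to have it.
3. Split the targets by TRIM28 occupancy, repeat family and H3K9me3. Keep LINE-1s apart from LTRs, or opposite changes may cancel.
4. Calculate log2(mutant/control) from normalized signal for each protein in each class, and read HUSH occupancy from TASOR. If TASOR drops while MPP8 rises, you have HUSH loss with more independent MPP8 binding. If TASOR rises too, your recruitment reading is supported.
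5. Look at the MPP8-only peaks. A matching gain at those bound by TRIM28 points to something outside HUSH.
6. Check subunit levels by immunoblot and their association by co-immunoprecipitation. If both hold up while TASOR leaves chromatin, that supports a targeting defect. Blot for LINE-1 ORF1 protein to see whether silencing has weakened.

The evidence for this discrepancy comes from one cell type and provides no correction factor for your existing tracks. It is also only a hypothesis that MPP8 released from HUSH moves over to TRIM28. Until you have TASOR data, report the change in MPP8 binding and say that HUSH occupancy at TRIM28-bound sites is unresolved.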